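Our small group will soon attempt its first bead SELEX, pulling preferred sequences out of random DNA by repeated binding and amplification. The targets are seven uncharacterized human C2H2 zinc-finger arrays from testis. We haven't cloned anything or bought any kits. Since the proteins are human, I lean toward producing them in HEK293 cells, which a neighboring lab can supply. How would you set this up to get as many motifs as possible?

Make all seven in wheat germ extract first. Human C2H2 arrays produced that way give a bead SELEX motif about one time in two, while HEK293 lysate and E. coli-based translation manage fewer than one in five. The expression system is probably responsible, by a mechanism that remains unclear.

Clone N-terminal eGFP fusions for TNT SP6 high-yield wheat germ extract, and plan on 5 µL for each selection in each cycle. Capture the protein on albumin-blocked protein G magnetic beads loaded with anti-GFP antibody, for an hour at room temperature. Wash, then bind the library for another hour in a buffer containing 1 µM ZnSO4. Wash thoroughly, heat-elute, amplify and repeat, treating the PCR product with mung bean nuclease between rounds to reduce single-stranded artifacts.

Call a preparation successful when its motif reproduces, ideally with support from a second assay. Preparations that fail often look fine by fluorescence or western blot.

Save your neighbor's cells for a second attempt at the blanks, and enter anything that fails twice as unresolved.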